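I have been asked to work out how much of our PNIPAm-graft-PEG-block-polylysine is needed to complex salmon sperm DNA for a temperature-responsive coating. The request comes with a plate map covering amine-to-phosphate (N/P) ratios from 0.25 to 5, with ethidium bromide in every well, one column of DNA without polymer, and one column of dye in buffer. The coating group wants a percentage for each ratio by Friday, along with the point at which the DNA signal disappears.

What catches my eye is that polymer concentration rises across this plate while the only blank contains no polymer. Copolymers of this family can dim ethidium by about a quarter with no DNA present. If ours does, the real background lies below the dye column, and a well that matches that column still holds accessible DNA. Extra replicates would only repeat the error.

My main job is therefore to give every ratio a DNA-free partner with identical polymer concentration, dye, buffer, incubation and heating. The figure of a quarter is preliminary and its mechanism is unknown, so I need our own values.

I will read four things on one plate: dye alone (B), DNA with dye (D), each complex with dye (S), and its partner (P). At each concentration I will work out the quenched fraction, q = 1 − P/B. Only if q is zero within error everywhere can I go back to a single blank.

Then I will calculate relative fluorescence as 100 × (S − P)/(D − B). The denominator keeps B because the DNA reference contains no polymer.

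Is this worth the extra wells? Skipping them lowers the answer by 100 × qB/(D − B) percentage points. If B were 100, D were 350 and q were 0.25, I would report zero where I should report 10%. That matters most at the very endpoint the group wants.

Afterward, I will check that the corrected curve levels off. Wells below dye alone would hint at quenching, but finding none would not clear the polymer. The subtraction is approximate, since bound and free polymer may quench differently and intercalated dye may also be dimmed, so I will confirm binding by gel retardation.

I will label Friday's numbers as relative dye accessibility. They do not give the fraction of uncondensed DNA, and any question about compactness will need light scattering.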